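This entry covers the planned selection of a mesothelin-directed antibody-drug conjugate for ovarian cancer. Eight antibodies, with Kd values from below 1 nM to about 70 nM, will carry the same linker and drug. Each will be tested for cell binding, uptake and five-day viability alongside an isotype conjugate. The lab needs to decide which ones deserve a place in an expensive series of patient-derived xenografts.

A viability curve counts cells killed through the antigen together with cells killed regardless of it, in a well with no vessels and no clearance. It can misrank conjugates. In GPC3 liver cancer models with pyrrolobenzodiazepine payloads, a moderate binder resembles isotype in culture but gives the best low-dose tumor control. A similar reversal is only a possibility for mesothelin, so look for it in one model before starting the series.

1. Pick a moderate binder that fails on viability but binds specifically and internalizes. Do not just take the weakest, because efficacy does not track affinity in order.
2. Add the strongest killer and the isotype conjugate. The first represents the usual choice, and the second reveals untargeted activity.
3. Match drug loading and dose equimolarly, so that no arm receives extra payload.
4. Establish a fully active dose for this drug and model, and give both that and about a third of it. Reduce further if the candidates tie. This step matters most, since high doses make unequal conjugates look equal.
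5. Track tumors for six to seven weeks, because regrowth may need a month to emerge.
6. If exposure is being compared, collect blood for three weeks or more. Profiles can overlap throughout the first week.
7. Assess tolerability on its own, because good tumor control does not establish safety.
8. Judge the result at a dose where the strongest killer controls tumors only partly. If the moderate binder beats isotype and does at least as well as that killer, stop excluding on viability. Try advancing specific, internalizing binders instead, without ranking them on either property.

We would change our minds about the moderate binder if it merely tracked isotype in mice, or if its tumors returned before the strongest killer's. In that event, take the culture favorite. Until then, keep the moderate binder on the shortlist.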